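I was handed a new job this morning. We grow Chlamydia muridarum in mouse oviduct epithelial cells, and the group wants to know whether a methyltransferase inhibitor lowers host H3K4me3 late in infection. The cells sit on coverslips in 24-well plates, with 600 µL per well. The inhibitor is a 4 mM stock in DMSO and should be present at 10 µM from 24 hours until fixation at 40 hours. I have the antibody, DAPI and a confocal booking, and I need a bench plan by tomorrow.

A hasty result could understate both how much infection raises the mark and how much the inhibitor can remove. My reflex would be to swap in fresh medium containing drug or DMSO. But in HeLa cells with C. trachomatis, feeding at 24 hours itself partly suppresses later hypermethylation, perhaps by resupplying demethylase cofactors. My DMSO comparison would be fair, yet I would never see that its baseline had shrunk.

So I will leave the old medium on and keep some wells entirely undisturbed.

1. I will set up inhibitor, DMSO, untouched and fresh-medium-only wells, both infected and mock-infected. Triplicates make 24 wells, with volume, seeding density and feeding times fixed between runs.
2. The addition is well volume × final concentration / (stock − final), so I need 600 × 10 / (4,000 − 10), or 1.5 µL.
3. I will take about 100 µL from each well being dosed, mix in stock or DMSO, return it and rock the plate. If solubility forces a swap, I will refresh both arms alike and still keep the untouched wells.
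4. I will measure single nuclei, masking the inclusions because DAPI stains them too. Since only some cells may respond, I will report intensities and the percentage above twice the matching mock mean.
5. I will first check that untouched infected wells gain the mark. Comparing them with fresh-medium wells gives the cost of feeding, and comparing them with DMSO wells shows whether my dosing preserved the signal. Only then will I compare inhibitor with DMSO.
6. I will quantify inclusion fluorescence, because slower bacterial growth could lower methylation indirectly.

I cannot assume that this species and these cells behave like the HeLa system, and dosing into old medium is a reasoned precaution without direct validation. My own controls will tell me whether it matters here.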